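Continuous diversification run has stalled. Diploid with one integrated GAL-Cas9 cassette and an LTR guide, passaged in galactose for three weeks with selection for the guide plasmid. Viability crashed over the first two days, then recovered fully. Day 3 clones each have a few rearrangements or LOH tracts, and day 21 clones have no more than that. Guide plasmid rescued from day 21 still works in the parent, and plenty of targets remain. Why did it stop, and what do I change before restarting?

The population has almost certainly been taken over by cells without working Cas9. Your cassette sits on one homolog, so the LOH you are inducing can remove it, as can deletion or chromosome loss. Those cells stop suffering breaks and sweep within days, carrying only their early changes. Selecting for the guide plasmid does nothing to prevent this.

Test about a dozen clones each from days 3 and 21 by PCR for Cas9 and the empty integration site, or check coverage and flanking SNPs in existing reads. Count any event that removed Cas9 separately, because it was selected. If the cassette remains, sequence it with its promoter. If it is intact, check Cas9 protein after induction, since a GAL induction defect is the next candidate. Restored killing with a fresh GAL-Cas9 plasmid confirms that the cassette was the problem.

When you restart, replace continuous induction with pulses. Pregrow in 2% raffinose, induce with 2% galactose for 2 to 4 hours, then recover overnight in glucose. One pulse should give about as many changes per clone as days of induction while leaving most cells alive. Longer exposure mainly costs viability and enriches escapers. Run several independent lines, carry at least a million viable cells through each transfer and freeze every round. Changes may not keep accumulating with repeated pulses, so sequence a few clones after each early round. Cure their guide plasmid first, since Cas9 can leak on glucose.

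I'd also put Cas9 on both homologs so that simple LOH cannot remove it, ideally near a centromere with no guide targets in between. Give each copy a different marker and select for both. Recheck survival and yield, since a second copy could change either. Markers will not protect against inactivating point mutations, so you still need to check function.

At each round, plate on glucose and galactose under guide selection. A rising fraction of galactose survivors warns you of escape well before sequencing would. When that happens, return to the previous stock or introduce fresh Cas9. If escape keeps recurring, deliver Cas9 on a new plasmid each round and cure it between rounds. Your existing rearranged clones can seed the restart once Cas9 is restored, and day 3 stocks probably hold more diversity than day 21.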